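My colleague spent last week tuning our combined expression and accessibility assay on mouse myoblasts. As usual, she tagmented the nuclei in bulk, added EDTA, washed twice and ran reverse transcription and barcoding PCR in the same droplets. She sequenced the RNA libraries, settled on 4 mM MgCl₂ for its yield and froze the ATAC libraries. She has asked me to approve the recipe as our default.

Both libraries arise in one droplet, so magnesium meant for reverse transcription also reaches any carried-over Tn5. Renewed cutting and priming by stray adapters probably explain why 4 mM lowers the ATAC fraction of reads in peaks. Her RNA counts cannot reveal that loss.

She should retain 4 mM and premix 1 µM unamplifiable decoy duplex and 0.5 µM 3′-blocked oligonucleotide complementary to the adapter, as final droplet concentrations. I would approve once equally sequenced libraries show undiminished RNA and a peak fraction close to that at 2 mM.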